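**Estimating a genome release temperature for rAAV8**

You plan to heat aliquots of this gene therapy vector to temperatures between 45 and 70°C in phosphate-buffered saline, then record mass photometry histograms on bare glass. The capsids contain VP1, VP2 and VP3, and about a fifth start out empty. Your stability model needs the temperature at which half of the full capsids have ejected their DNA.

**Usual approach.** Fitting empty/(empty + full) against temperature confuses ejection with loss. That ratio also climbs when full capsids aggregate or disintegrate and the original empties survive.

**Remedy.**

1. Obtain independently verified empty-free material, or include an internal standard, such as a fixed amount of pBR322 plasmid on aminosilane (APTES)-coated glass. Follow empty/standard and full/standard separately. Ejection that leaves intact shells raises the first as the second falls.
2. Measure each aliquot with and without nuclease, since digestion uncovers additional empties. Use 17 μL sample, 2.0 μL 10× DNase I buffer and 1.0 μL Benzonase or water for 30 minutes at 37°C.
3. Set detection at your full-only control's mean apparent empty fraction plus three standard deviations.
4. Do not substitute total counts below 2 MDa. On bare glass, unheated full rAAV8 gives these without detectable fragments, and heating past about 60°C suppresses that background. Coated glass may differ, so plot negative masses (departures) and look for a mirrored spread.

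Fit a release temperature only to a demonstrated gain in empty capsids.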